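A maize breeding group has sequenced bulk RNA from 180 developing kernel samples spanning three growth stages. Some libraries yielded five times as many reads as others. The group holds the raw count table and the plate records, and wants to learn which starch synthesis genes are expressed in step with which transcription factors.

Most people would first divide by total reads and correlate the logs. To see what that assumes, let L be log library size and model a gene's log count as a + bL + e, where e is independent of L. Division gives a + (b−1)L + e. Depth disappears only when b = 1, which is untrue for many genes. A flat gene actually acquires a negative trend.

For genes A and B, covariance becomes Cov(eA,eB) + (bA−1)(bB−1)Var(L). Matching trends thus inflate correlation, and opposing trends can conceal it. This can happen within a plate and without showing in the leading principal components.

The model tells you what to test. Compute L from filtered raw counts and take its Spearman correlation with every scaled gene. If roughly 95% lie within ±2/√180, or ±0.15, keep the scaling.

Otherwise, each gene needs its own correction. RUV-III with pseudo-replicates is one route. A simpler one is to regress each gene on L and correlate the residuals. Check first whether growth stage tracks depth, since either route could then erase developmental signal.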